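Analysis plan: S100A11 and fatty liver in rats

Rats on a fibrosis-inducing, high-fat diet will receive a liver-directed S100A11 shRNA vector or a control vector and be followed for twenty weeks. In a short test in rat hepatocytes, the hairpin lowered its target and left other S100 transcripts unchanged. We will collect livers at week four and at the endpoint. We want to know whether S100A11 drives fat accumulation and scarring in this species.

Endpoint histology arises from everything a vector changes over months. In mouse liver, sustained S100A11 knockdown can partly deplete S100A10 protein while sparing its mRNA, so qPCR and brief culture tests can miss the loss. The evidence is limited to one mouse model, so we will test for it in rats without assuming it.

At both harvests, we will measure S100A11 and S100A10 in the same livers by RT-qPCR and by western blot with paralog-specific antibodies. Each normalized value will be divided by the control-vector mean. Low S100A10 protein with preserved mRNA will suggest post-transcriptional loss. A fall in both will suggest cross-targeting or transcriptional regulation.

If the protein falls, we will add an S100A10-only knockdown group with matched depletion. Labs disagree on whether losing S100A10 eases or worsens steatosis, so this group will establish the direction in our rats. It will also show whether the loss reduces fibrosis, as it can in mice. We will not subtract its effect, since contributions need not be additive. Until S100A10 is shown to be preserved or is restored, we will attribute outcomes to the treatment.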